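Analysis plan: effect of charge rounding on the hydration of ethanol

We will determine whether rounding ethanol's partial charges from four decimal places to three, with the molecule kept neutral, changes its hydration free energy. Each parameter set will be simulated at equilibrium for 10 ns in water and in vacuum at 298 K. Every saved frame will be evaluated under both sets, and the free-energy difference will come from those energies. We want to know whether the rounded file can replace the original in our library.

The coupling path matters when a solute is created or removed in water within a few picoseconds. There, enveloping distribution sampling with negative smoothness generally wastes less work than linear coupling. Our calculation uses only equilibrium frames from two nearly identical states, so there is no driven path to improve.

For each phase, we will compute ΔU = U_rounded − U_original on both sets of frames and apply the Bennett acceptance ratio, with block-bootstrap errors. We will report the water result minus the vacuum result, using this standard estimator unchanged.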